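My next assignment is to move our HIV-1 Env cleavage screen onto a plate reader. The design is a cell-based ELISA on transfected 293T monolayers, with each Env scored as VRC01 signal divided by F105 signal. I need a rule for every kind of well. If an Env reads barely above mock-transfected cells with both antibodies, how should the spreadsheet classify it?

It shouldn't say "uncleaved", since two background readings make a meaningless ratio. By flow cytometry on transfected 293T cells, well-expressed JRCSF behaves as efficiently cleaved but hardly stains with VRC01 or b12, although both neutralize its pseudovirus. An ELISA may behave differently, but my rule should allow for this. I'll add wells for 2G12 or PGT121, whichever epitope the isolate carries, to measure expression outside the CD4 binding site. Against that, I'll score PGT151 and F105 separately, with strong PGT151 and weak F105 supporting cleavage. Dim Envs get classified as "retain and restain".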